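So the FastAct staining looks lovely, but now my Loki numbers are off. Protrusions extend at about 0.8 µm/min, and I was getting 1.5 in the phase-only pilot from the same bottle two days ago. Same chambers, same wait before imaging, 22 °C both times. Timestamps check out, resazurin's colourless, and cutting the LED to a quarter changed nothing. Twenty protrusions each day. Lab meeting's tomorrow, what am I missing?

The likeliest culprit is FastAct itself. At the usual 1:1,000 it can roughly halve Loki protrusion growth speed even when the staining looks excellent, probably by interfering with filament turnover. That fits your drop, and your LED test argues against light damage. The DMSO it comes in is the next candidate, followed by the bottle being two days older.

If you can get on the microscope today, split one sample into untreated, DMSO only, your usual FastAct and a quarter dose. Keep the DMSO matched in the last three, use the same wait (allow at least three hours for staining), and film them all in phase only. If just the dyed cells are slow, it's the probe. The quarter dose may slow them less, but check that it still labels protrusions. If DMSO also slows them, reduce the solvent. If everything runs at 0.8, suspect the culture or day to day variation.

Also check whether you traced the new movies in fluorescence. The labelled actin may lag behind the real tip, so remeasure in phase if you have that channel. Compare averages per cell, since twenty protrusions from a few cells aren't twenty independent measurements.

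For tomorrow, show both distributions and say that extension was about half as fast in the stained preparation, most likely because of FastAct, with dye and day still confounded. Report 1.5 µm/min as your native rate, and keep using unstained cells for rates and FastAct for localisation.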